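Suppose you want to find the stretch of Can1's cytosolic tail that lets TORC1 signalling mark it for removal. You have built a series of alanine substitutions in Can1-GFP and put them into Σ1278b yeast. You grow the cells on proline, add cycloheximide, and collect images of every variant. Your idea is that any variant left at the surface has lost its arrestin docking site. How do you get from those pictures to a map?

You first need to know that the response you photographed depends on the arrestin. With proline as the nitrogen source, cycloheximide brings Can1 in even when Art1, Bul1 and Bul2 are all missing. A variant with a ruined docking site could therefore look perfectly normal. This bypass is unexplained and thinly documented, so include the triple deletion and see for yourselves.

Make your map on 10 mM ammonium sulfate. You can afford to lose the low baseline, because cycloheximide pushes TORC1 higher still, and now the response needs Bul1/2. Use prototrophs and supply no arginine, lysine or histidine. Otherwise transport may expose the Art1 site, and you could map the wrong pathway.

Induce each construct with galactose, add 3% glucose for an hour, and then give 50 µg/mL cycloheximide for three hours. Measure surface intensity over internal intensity against untreated controls. Once you have confirmed that normal Can1 stays put in bul1Δ bul2Δ cells, look for substitutions that mimic that deletion. Those are your candidates. And if you are tied to proline, make ammonium the stimulus and block recycling with ypt6Δ.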